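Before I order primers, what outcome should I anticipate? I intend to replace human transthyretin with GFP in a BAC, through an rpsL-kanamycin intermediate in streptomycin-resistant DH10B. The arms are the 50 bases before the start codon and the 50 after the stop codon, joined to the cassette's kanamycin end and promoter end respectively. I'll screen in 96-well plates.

People often worry that the host won't support counterselection, but yours has the streptomycin resistance it needs.

Any scheme with a temporary insert also depends on bacteria tolerating that insert as placed. At this very locus, a cassette running with the gene yields no stable intermediate, for reasons unknown.

That failure requires the promoter end to lie upstream, though, and yours lies downstream. Your cassette runs against the gene, which is the orientation that works at transthyretin. Expect to recover correct clones, although I can't give you a percentage. Order the primers as designed, do the routine junction PCR, digest and retransformation, and exchange the cassette for GFP in the gene's direction.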